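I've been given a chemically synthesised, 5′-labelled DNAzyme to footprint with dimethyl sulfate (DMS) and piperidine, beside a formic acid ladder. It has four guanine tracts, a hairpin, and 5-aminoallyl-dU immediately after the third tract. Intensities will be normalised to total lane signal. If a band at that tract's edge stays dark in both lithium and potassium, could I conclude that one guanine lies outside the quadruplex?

Unequal loading would be most people's objection, but normalisation handles it. My concern is identifying a product by the reagent's reputation, when another susceptible group nearby could give a similar signal. Crystallographers can mistake a linker bound to the protein 14-3-3 for their intended motif, probably because their kinase phosphorylates both.

My rival candidate is aminoallyl-dU, and misreading it would make me underestimate the tract's protection. In enzymatically made DNA, it is cleaved in both the DMS and formic acid reactions, though nobody knows how. My synthetic strand probably behaves likewise.

I couldn't draw that conclusion yet. I'll number the ladder as A, G and aminoallyl-dU, and the DMS lanes as G and aminoallyl-dU, then probe a thymine version. If the band belongs to the modified residue, it should vanish there, and I'll exclude it from my protection scores.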